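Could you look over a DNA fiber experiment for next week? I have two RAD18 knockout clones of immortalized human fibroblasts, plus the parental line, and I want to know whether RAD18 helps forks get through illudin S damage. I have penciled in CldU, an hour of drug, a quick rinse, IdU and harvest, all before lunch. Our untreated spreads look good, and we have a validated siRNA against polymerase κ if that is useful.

Book the afternoon too, because you should wait three hours between the rinse and IdU. The effect of illudin S keeps developing after washout, probably because it must be reduced before it alkylates DNA. Immediate labeling could make defective clones look normal.

Give 25 µM CldU for 30 minutes and wash. Treat with 50 ng/ml illudin S for one hour, wash, and leave the cells for three hours without drug or label. Then give 250 µM IdU for 30 minutes, wash with cold PBS and harvest.

You will lose contiguous tracks, but catching the delayed slowing matters more. Measure each color separately, without assuming that neighbors share a fork. Compare the distributions and divide median IdU length by median CldU length for each condition.

Every genotype needs a vehicle control with the same wait, which should give a ratio near one. Treated parental cells may also stay near one, so use your polymerase κ knockdown to confirm drug activity.

Three hours rests on limited evidence. Pilot zero, one and three hours in your line, and keep the shortest wait that clearly separates knockdown from parental cells.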